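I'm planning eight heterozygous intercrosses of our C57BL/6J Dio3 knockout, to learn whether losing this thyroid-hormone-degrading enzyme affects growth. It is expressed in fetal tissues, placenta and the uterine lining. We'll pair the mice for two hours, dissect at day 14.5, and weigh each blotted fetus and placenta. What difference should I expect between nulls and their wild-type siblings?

Most people would ask about uncertain conception times, but your two-hour pairing keeps those tight. What catches my eye is that the reference animals live in the same altered surroundings as the test animals. Anything those surroundings do to both is lost on subtraction.

People measuring how bacteria capture virus-like particles meet this problem. Particles stripped of the targeted protein seem an ideal blank, but they can cling nonspecifically more than particles that carry it, probably by their sugars, and make real capture look feeble.

Your wild types, carried by a heterozygous dam beside mutant siblings, are no neutral blank either. Expect little or no weight difference among littermates, which would tempt you to say that Dio3 doesn't matter for growth. Yet around this age, all genotypes in this cross tend to be lighter, with heavier placentas, than offspring of wild-type parents. Some wild types even have palate or heart defects. Changed hormone exposure is a plausible but unproven explanation.

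Set up wild-type × wild-type matings on the same days, using colony mates of matching age and parity. Report null minus wild-type sibling, then wild-type sibling minus wild type from the added cross, and finally their sum. Account for sex and litter size, with litter as a random effect, and never pool the two sets of wild types.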